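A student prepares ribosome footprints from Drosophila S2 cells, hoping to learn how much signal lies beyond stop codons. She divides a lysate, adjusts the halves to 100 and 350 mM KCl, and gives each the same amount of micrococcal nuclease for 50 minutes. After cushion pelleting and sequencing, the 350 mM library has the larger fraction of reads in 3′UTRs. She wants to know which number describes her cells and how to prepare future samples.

A library counts fragments that survive digestion. If salt simply washed off non-translating complexes, her result would be reversed, so we need to model survival.

Let U be the starting number of protected 3′UTR sites and C the number of other mRNA footprints, mostly coding. Define effective digestion as D = activity × enzyme amount × time. As a simple illustration, let the pools decay at rates u and c once released. The 3′UTR share is then:

S = U·exp(−uD) / [U·exp(−uD) + C·exp(−cD)]

Rearranging gives S/(1 − S) = (U/C)·exp[−(u − c)D].

The 3′UTR fragments are more sensitive to digestion, so u exceeds c and S falls as D rises. They also tolerate salt, so U is largely retained. If high salt slows the enzyme, which is plausible but unproven, D falls and S rises. Neither library directly reports U/C. The procedure follows from this.

1. To retain the signal, start with 350 mM KCl, 5 mM magnesium, 5 mM calcium and about 100 units for 40–60 minutes at room temperature. To reduce it, lower the salt or digest harder. Avoid high-salt MNase for reading frames.
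2. Titrate enzyme on split lysate at both salts, since units alone do not fix D.
3. Match digestion using gradients, footprint lengths and 18S rRNA read share. If the shares converge, activity is the likely explanation.
4. Calculate S as 3′UTR reads over all mRNA reads. Longer regions offer more sites, so compare genes having at least 100 reads against 3′UTR length over transcript length.
5. Look for short fragments tapering past downstream stops, which argue against readthrough.
6. Probe origin with tagged ribosome purification, motif searches and foreign RNA added before digestion. Survival does not prove translation.

The underlying evidence is thin and laboratories disagree, so her titration must test the predicted trend.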